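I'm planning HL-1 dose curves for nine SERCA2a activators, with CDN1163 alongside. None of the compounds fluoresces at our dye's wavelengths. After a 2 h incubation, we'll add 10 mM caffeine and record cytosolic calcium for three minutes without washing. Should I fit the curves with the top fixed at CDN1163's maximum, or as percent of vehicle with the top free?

Autofluorescence, the obvious hazard, is excluded by your compounds' spectra. Fixing the top, however, assumes that all the drugs approach one limit by one mechanism. If the drug supplying that limit has an extra activity, the others are fitted to a height they may never reach.

Your reference does appear to have one. Along with a larger peak, CDN1163 produces a dose-dependent increase in half-decay, from about 3 s to 50 s, perhaps by hampering Na⁺/Ca²⁺ exchange. Other activators hold at 3–5 s. Retained calcium may swell its peak, making your compounds seem less potent in a constrained fit.

Take the second option. Express each peak, less baseline, as a percentage of that plate's vehicle mean, and obtain half-decay for every well. Leave markedly slowed doses out of the ranking, starting with twice vehicle as an adjustable limit. Compare maximal amplitude and EC₅₀ on what remains, giving no EC₅₀ unless the curve plateaus.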